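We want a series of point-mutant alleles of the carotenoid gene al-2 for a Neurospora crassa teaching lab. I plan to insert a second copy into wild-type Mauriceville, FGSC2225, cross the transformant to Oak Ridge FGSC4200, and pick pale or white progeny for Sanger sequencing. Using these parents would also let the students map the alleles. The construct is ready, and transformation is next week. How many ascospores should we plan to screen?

Put the second copy into the Oak Ridge parent instead. Your screen depends on repeat-induced point mutation (RIP), which acts in each parental nucleus before fusion. Mauriceville is a natural rid mutant and is largely RIP-deficient. Its genome picks up only a few mutations per cycle, against over a hundred in proficient strains, and a proficient mate does not rescue it. Screening more spores is unlikely to make up for that.

1. Check rid in your Oak Ridge stock, and run a pilot cross if its activity is unconfirmed.

2. Transform it and purify a homokaryon. Mauriceville can still serve as the mapping partner.

3. Score a small batch of progeny, sequence al-2 from pale ones, and look for clustered C-to-T or G-to-A changes. Size the full screen from that yield.

If you ever start from a Mauriceville transformant, cross it to Oak Ridge, select progeny carrying both the duplication and functional rid, and cross again.

Poor mutation of engineered duplications in Mauriceville is inferred from native repeats, and the deficiency may be partial. Trying the construct in both hosts would test this.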